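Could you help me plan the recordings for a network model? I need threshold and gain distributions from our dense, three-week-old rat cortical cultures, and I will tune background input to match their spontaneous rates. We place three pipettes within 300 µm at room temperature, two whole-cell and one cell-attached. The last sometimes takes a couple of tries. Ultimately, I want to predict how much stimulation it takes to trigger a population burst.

Most people would start acquiring the moment the third seal holds, before any cell is lost. That risks building a model that bursts too easily. Each approach pushes fluid and glass against a membrane, which can trigger a spreading calcium wave. Often around a third of nearby neurons join in, though this varies widely. A minute or two later, expect their thresholds to be a couple of millivolts low and their evoked firing about a quarter high.

The essential change is a 10-minute pause after your final attempt.

1. Patch the first neuron, give it 10 minutes, and obtain its reference threshold and firing-versus-current curve before the next pipette descends. Do likewise for the second.
2. Bring each pipette in with just enough pressure to stay clean. Neither zero pressure nor filling it with bath solution eliminates the response.
3. Save voltage traces during every approach. Flag cells showing a slow depolarization over tens of seconds, with or without spikes. Its expected lag is distance divided by 50 µm/s, or 6 seconds at 300 µm.
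4. Release pressure, seal and write down the time. Every retry resets the clock for all three cells.
5. Pause for 10 minutes, consistently across experiments, and never accept less than 5. Steady input resistance and capacitance are no evidence of recovery.
6. Collect spontaneous activity, including the cell-attached channel, and finish with current steps. Keep everything from the pause out of your model fit.

These timings rest on limited evidence from cultures like yours, and the pause is precautionary for the last cell's own firing. First, therefore, run pilot pairs with steps at 2, 5 and 10 minutes. Compare flagged cells with their own references, separately from the rest, and count cell-attached spikes per minute. Settle on a delay that restores threshold and gain and gives a flat rate.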